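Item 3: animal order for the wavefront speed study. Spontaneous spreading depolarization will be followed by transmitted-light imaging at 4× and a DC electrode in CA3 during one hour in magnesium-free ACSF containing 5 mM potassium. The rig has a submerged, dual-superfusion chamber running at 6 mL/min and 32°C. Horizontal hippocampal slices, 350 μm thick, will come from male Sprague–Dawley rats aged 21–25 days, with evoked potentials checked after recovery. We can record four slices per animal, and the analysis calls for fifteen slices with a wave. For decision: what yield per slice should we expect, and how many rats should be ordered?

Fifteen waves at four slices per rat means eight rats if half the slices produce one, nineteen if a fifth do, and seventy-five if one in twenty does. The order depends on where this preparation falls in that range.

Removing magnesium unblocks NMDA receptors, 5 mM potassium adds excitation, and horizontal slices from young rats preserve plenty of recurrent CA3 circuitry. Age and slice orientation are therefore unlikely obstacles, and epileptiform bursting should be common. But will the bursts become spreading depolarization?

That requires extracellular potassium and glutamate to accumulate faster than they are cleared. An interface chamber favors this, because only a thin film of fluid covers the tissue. A submerged slice with flow on both sides is harder to judge, since it loses potassium to the bath but is also well supplied for vigorous bursting. That gives reason to distrust a yield borrowed from another preparation, without telling us what this one will do.

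What decides the order is an empirical species difference that could not be calculated from the protocol. In this solution, submerged rat slices can produce seizure-like events yet rarely or never a wave, even at three weeks of age. Mouse slices with two-sided flow can produce waves about 80% of the time. The reason has not been established, and the evidence for that rate is narrow enough that it needs confirming on this rig.

I would budget on essentially no waves from rats and order none. Order six mice of the same age and keep the rest of the protocol. Their twenty-four slices would give about nineteen waves if that rate holds, leaving some margin over fifteen. Count the waves from the first two mice before committing the other four.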